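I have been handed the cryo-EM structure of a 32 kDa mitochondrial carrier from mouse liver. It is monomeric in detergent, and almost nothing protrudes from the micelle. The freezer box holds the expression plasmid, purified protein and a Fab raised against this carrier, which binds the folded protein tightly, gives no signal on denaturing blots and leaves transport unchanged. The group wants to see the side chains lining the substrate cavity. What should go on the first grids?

A protein this small needs something firmly attached for particle alignment. If it had no binder, I would be wary of fusing in BRIL, because the junctions can bend and blur the target. I would then look for a relative with a loop-binding nanobody, transplant that loop with its supporting residues, and enlarge the nanobody with NabFab.

But this carrier has its own Fab. It recognizes the folded protein, adds about 50 kDa outside the micelle and needs no engineered junction. A graft would cost me native sequence to supply a binding site I already have, so I will make the ordinary Fab complex.

I will mix the carrier with a modest molar excess of Fab, run size exclusion and confirm coelution on a gel. Then I will freeze the peak fractions and collect a pilot dataset. I will judge it by the carrier's helices, since a sharp Fab alone says little about the cavity. If those helices are gaining detail, I will book the full collection.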